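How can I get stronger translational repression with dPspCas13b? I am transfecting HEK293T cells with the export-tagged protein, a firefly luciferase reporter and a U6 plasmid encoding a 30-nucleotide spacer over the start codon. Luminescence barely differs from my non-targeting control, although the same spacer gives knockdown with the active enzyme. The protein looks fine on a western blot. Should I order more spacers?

**Best answer:** Keep the spacer and change its cassette. U6 guides stay mostly nuclear even with export-tagged Cas13b, so blocking ribosomes can fail despite successful cleavage. A modified U1 cassette gives capped, exported guides.

Join the human U1 promoter (about 400 bp), a +1 adenosine, your spacer and direct repeat, the native downstream region (about ten nucleotides) and the U1 3′ box. Remove the whole snRNA body, including stem-loop 4 and the Sm site, which triggers nuclear re-import. Gains vary between reporters, so compare both cassettes, each against its own non-targeting control.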